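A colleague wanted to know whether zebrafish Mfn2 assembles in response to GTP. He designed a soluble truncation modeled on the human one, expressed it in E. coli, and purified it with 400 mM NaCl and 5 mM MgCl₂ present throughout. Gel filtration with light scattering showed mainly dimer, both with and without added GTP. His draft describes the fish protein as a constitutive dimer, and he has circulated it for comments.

The conclusion is premature, because a sample given no GTP may still contain nucleotide. Under these conditions truncated human MFN2 keeps what it bound inside the bacteria, and its dimers survive hydrolysis. The fish protein could be doing likewise, although the evidence covers only one human construct and its point mutants.

He should first denature some of his stock and run the released material on ion-pair reversed-phase HPLC at 254 nm beside GDP and GTP standards. If either is present, he should purify again with magnesium left out of every early buffer. Lysis and all Ni-NTA steps through elution take 1 M NaCl, and overnight dialysis takes 800 mM. Magnesium generally stabilizes bound nucleotide, and the extra salt probably loosens the dimer. He should hold back 5 mM MgCl₂ and 150 mM KCl until the sizing column.

After verifying that the product is empty and stable, he can compare untreated protein with 50 µM protein given 500 µM GTP for two hours at room temperature. The word "constitutive" is justified only if the empty protein remains dimeric.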